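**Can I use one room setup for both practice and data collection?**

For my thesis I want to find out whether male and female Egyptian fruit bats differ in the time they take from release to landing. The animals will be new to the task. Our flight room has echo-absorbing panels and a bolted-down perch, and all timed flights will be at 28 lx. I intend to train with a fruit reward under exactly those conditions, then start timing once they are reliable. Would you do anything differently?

**Accepted answer**

No, your plan suits the experiment. The detail I checked was your light level.

Matching practice to test conditions goes wrong with this species when the test is in near darkness. At about 0.76 lx, inexperienced bats fail to become 80% reliable even after something like 100 attempts. For that sort of work, you teach them at 28 lx, give extra practice there, and only then retrain them in dim light. Your timed flights are at 28 lx, so your animals will already be starting where they can learn the task.

I would run it like this:

1. Check with a light meter that the room is at 28 lx, and use that setting for every session.
2. Leave the perch bolted in its final position, because trained bats rely on their memory of its location. Mark the release point too, so that all flight times cover the same distance.
3. Reward successful landings, using the same food and handling for males and females. Both sexes learn under this lighting.
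4. Record every trial, including misses. Divide each bat's landings by its trials to get a daily success rate.
5. Count a bat as trained once it scores 80% or higher on two successive days.
6. Start the timed flights, using a definition of touchdown and a rule for handling repeated approaches that you have settled beforehand.

You don't need to add the extra block of lit practice that precedes a move to dim light, because your bats won't be making that move. If the group makes no progress from the outset, look at whether the perch is easy to grip and whether they want the reward.

Go ahead with a single setup, and train and time them at 28 lx.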